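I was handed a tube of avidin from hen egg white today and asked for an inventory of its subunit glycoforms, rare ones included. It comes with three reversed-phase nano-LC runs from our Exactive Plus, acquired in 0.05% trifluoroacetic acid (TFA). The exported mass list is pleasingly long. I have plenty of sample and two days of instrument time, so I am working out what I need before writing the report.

A report made straight from that export would probably count some glycoforms several times and miss faint ones. TFA clings to protein ions, spreading each species over extra masses 113.993 Da apart.

My reflex would be to turn up in-source collision-induced dissociation, but on this instrument even 100 V may achieve nothing. The change that matters is All Ion Fragmentation (AIF) at just 10 eV, which can strip around nine tenths of the adducts. Those numbers aren't on one scale, and the nitrogen-filled cell may deliver energy better.

First I need a baseline. I'll pick an abundant, a middling and a faint glycoform, then add up the top three isotope peaks in each one's top three charge states. I'll do likewise for satellites at n × 113.993/z, with n from 1 to 3 and z the charge. Triplicates will give me unadducted intensity and the adducted-to-unadducted ratio.

Next I'll switch on AIF and measure again. If my separation depends on TFA, that may be enough.

Otherwise I'll keep AIF and move wholly to 0.05% difluoroacetic acid (DFA), which should leave almost no adducts. Half-strength TFA or a mixture would still form them. DFA satellites sit at n × 96.002/z, and I must pick charge states afresh because they rise by about one. I expect earlier elution and poorer resolution. Going to 0.1% could recover separation but cost me the rare forms.

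I'll keep whichever condition gives the most glycoforms with clean, non-overlapping isotope patterns above 10,000 in all three injections.

Then I'll look for damage with AIF on versus off. Steady charge distributions are only indirect comfort, so I'll inspect sugar losses, including 291.095 Da wherever sialic acid is present.

The evidence behind this is narrow, and in-source activation does work on some setups, so it gets one paired test too. My report will label all compositions as proposed.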